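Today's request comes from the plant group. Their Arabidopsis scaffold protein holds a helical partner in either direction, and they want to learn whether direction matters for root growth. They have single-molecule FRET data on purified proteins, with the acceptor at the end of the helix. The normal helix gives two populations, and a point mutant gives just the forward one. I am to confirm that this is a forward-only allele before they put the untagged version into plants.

Most people would start by fitting two Gaussians and quoting the empty reverse peak, and I nearly did. But that describes a helix with a dye attached. An end label can destabilize reverse binding alone, sparing enough to see in wild type while making a feeble mutation look absolute. Untagged mutant might still bind mainly in reverse, and normal roots would then tell us nothing about direction.

So I'll request mutant with and without dye, plus matching wild type, and test all four independently of FRET. A correction borrowed from wild type won't do, since dye and mutation may interact.

I'll try single-molecule pulling, first establishing that the directions are mechanically distinguishable. That requires defined tethers, a marker unfolding on each partner, and assignments from whole traces at several speeds and contact times.

For each sample I'll divide reverse counts by forward counts. The ratio of those odds with and without dye gives the labeling bias, and unlabeled mutant over unlabeled wild type gives the allele's effect. I don't know that this pair has the problem, but approval waits for the unlabeled mutant's fraction.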